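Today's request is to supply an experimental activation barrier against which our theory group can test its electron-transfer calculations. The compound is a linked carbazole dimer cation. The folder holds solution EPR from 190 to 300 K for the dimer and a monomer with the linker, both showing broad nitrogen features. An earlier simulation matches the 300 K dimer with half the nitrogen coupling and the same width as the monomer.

My barrier will only be as good as the rates, and that simulation does not validate a nitrogen-only model. Averaging of hidden proton couplings narrows lines while finite hopping broadens them, so an unchanged width could be a coincidence.

I will book proton ENDOR on both frozen samples, check that they agree, and test the theorists' couplings against the spectra. The largest isotropic values go into a two-site exchange simulation with nitrogen, coupling only on the occupied site. Before touching the dimer, I will suppress exchange and refit the monomer's leftover width at each temperature. Otherwise those protons appear both as splittings and as width. Then k is my only free parameter, bracketed by the values that worsen the root-mean-square deviation by 5%.

Slow tumbling could contaminate the cold points, so I will drop temperatures where a similarly sized, fully delocalized dimer broadens. The slope of ln(k/T) against 1/T then gives −ΔH‡/R.

There is little precedent for how much the protons shift a barrier, so I will calculate it both ways.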